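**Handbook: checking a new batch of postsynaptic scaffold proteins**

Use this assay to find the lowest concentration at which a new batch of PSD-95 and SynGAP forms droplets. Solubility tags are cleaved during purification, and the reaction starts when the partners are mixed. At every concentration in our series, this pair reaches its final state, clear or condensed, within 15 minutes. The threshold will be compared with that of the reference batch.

Score the series at 15 minutes and count clear samples as below threshold.

1. Mix the partners at each concentration, since their binding drives condensation.
2. Image after 15 minutes. Early scoring misleads when droplets lag, as with FUS prion-like domain, which can stay clear for about 10 hours after tag cleavage. This pair has already finished responding, so waiting adds nothing.
3. Take the lowest concentration with droplets as the threshold, because the clear samples are true negatives, and enter it beside the reference value.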